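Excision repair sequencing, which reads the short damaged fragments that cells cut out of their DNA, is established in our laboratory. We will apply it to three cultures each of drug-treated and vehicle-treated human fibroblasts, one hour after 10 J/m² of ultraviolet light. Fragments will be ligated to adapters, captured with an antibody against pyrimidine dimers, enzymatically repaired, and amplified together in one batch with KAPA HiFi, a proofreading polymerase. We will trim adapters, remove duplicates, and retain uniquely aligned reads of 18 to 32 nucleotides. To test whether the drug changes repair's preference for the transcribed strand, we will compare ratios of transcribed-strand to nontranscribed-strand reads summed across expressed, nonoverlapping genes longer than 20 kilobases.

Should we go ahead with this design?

The proofreading polymerase catches my attention because cytosines within pyrimidine dimers deaminate readily, leaving uracil once the dimer is reversed. Standard KAPA HiFi copies uracil-containing templates poorly, so some cytosine-containing fragments could drop out, enriching the libraries for thymine dimers. Since the two strands of a gene differ somewhat in base composition, that could shift the absolute strand ratio. But the question is whether the ratio changes with the drug. The same genes, processed together, should carry about the same recovery factor in both groups, and it cancels when one ratio is divided by the other. Antibody and ligation preferences cancel in the same way.

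Next I wonder about timing. At one hour, transcription-coupled repair is active in human fibroblasts, while global removal of cyclobutane dimers is slow and most lesions remain. There should be a clear transcribed-strand excess for the drug to raise or lower. If the drug merely changed overall excision or fragment degradation, both strands would scale together and leave the ratio intact.

Could read processing distort it? Excised fragments are mostly in the mid to upper twenties in length, with shorter degradation products, so 18 to 32 nucleotides covers them well. Unique alignment excludes essentially the same positions on both strands. Removing duplicates could compress the ratio if independent fragments often coincided, but long expressed genes offer hundreds of millions of bases, making that uncommon at ordinary depths. Excluding overlapping genes keeps strand assignment clear.

Finally, three cultures per condition is modest, but summing over many genes makes counting noise small. Each culture supplies one precise ratio, and the comparison is judged against variation between cultures, as it should be. That is reasonable for detecting a substantial change in preference.

I am fairly confident that none of these effects would create or conceal a meaningful difference between drug and vehicle. Go ahead with the design as it stands.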